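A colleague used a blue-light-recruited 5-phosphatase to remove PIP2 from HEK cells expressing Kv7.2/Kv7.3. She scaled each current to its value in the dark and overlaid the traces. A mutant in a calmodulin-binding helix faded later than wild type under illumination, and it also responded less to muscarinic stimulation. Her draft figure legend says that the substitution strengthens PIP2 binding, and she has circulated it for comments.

The legend should say only that the mutant is less sensitive to depletion. A channel can behave this way and still need more PIP2 than wild type. If lipid both arrives and leaves slowly, the light and the agonist could give the same false impression.

The most useful revision is to undo the scaling and inspect the dark currents in pA/pF. She should then record both channels at +40 mV with and without PIP5K, which raises PIP2, using unchanged channel DNA amounts and subunit ratios. For each channel, she should divide mean density with the kinase by mean density without it, then bootstrap the difference between those ratios.

If the mutant reaches the surface normally, starts low and catches up with wild type, her conclusion points the wrong way. Healthy starting current with a smaller boost would support her reading, while incomplete rescue would leave it open. Decay in light and recovery in darkness belong in their own kinetics panel.

Few mutants are known to show this mismatch, and its mechanism is unproven. Excised-patch diC8-PIP2 curves would test her final assignment.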